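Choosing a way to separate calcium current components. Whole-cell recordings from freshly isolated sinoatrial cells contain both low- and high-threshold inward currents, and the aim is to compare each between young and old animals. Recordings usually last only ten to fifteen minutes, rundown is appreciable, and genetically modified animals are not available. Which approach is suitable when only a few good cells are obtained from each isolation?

Use two holding potentials and subtraction within each cell. This gives both components in a few minutes, leaving little time for rundown.

1. Use caesium and TEA solutions with 2 mM external calcium, replacing external sodium to eliminate sodium current. Include 10 mM EGTA, 4 to 5 mM MgATP and 0.1 mM GTP in the pipette.
2. Start at a fixed time after break-in, around three minutes.
3. Apply 200 ms steps from −70 to +40 mV every three to five seconds, alternating conditioning at −90 and −55 mV for each test voltage so that rundown affects both equally.
4. Treat the current from −55 mV as mainly L-type and the difference as mainly T-type. Repeat a reference step to track rundown.
5. In cells that last, finish with 1 µM TTA-P2 to validate the subtraction.

Avoid the conventional −40 mV holding potential, which inactivates some of the low-threshold CaV1.3 L-type current and makes it appear in the T-type difference. If overlap remains substantial, rapid TTA-P2 application is the better separator. Nickel is less selective, and sequential drug additions confound block with rundown. Perforated patch is worthwhile if rundown is still excessive, although it lowers yield.

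Report current density, capacitance and activation voltage, since cell size can change with age. Interleave young and old isolations, and analyse cells nested within animals.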